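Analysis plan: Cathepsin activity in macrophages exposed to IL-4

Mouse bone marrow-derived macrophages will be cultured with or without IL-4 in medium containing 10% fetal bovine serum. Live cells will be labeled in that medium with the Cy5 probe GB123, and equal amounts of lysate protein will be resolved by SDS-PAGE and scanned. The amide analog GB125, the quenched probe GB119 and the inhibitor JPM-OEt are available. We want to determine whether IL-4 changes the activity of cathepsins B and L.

The obvious analysis is to sum the fluorescence in each lane, assuming that anything surviving SDS has reacted through the warhead. We will not do this, because non-quenched Cy5 probes of this family can label serum albumin without the warhead, and that signal survives electrophoresis. Including it would overestimate activity, understate inhibition and distort the IL-4 effect.

1. For each culture condition, we will pretreat cells for one hour with 50 µM JPM-OEt or 0.1% DMSO, then add 1 µM of each probe to separate wells for four hours. Vehicle-only wells will be included.
2. We will scan whole gels without saturation. Vehicle lanes should be essentially blank. A strong band near 66 kDa is expected with both GB123 and GB125, with or without inhibitor, and only a weak one with GB119. This band will not be grounds for rejecting a run.
3. We will score a band as cathepsin activity only if JPM-OEt suppresses it, showing dependence on protease activity, and GB125 fails to label it, showing dependence on the warhead. Cathepsins B and L are expected at roughly 24–35 kDa. Any GB125 signal there will be investigated before scoring.
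4. We will measure each qualifying GB123 band separately and subtract local background. The outcome will be the IL-4 signal divided by the untreated signal for that band, within each macrophage preparation.
5. We will report the albumin band separately, since no general intensity ratio exists that could serve as a correction.
6. If background interferes, we will use GB119 for cathepsin L. We will not interpret a missing cathepsin B band with this probe as absent activity.

The albumin assignment rests on limited, qualitative evidence, and the band may be weaker if little albumin carries over. As an exploratory check, we will also run probe incubated with complete medium without cells.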